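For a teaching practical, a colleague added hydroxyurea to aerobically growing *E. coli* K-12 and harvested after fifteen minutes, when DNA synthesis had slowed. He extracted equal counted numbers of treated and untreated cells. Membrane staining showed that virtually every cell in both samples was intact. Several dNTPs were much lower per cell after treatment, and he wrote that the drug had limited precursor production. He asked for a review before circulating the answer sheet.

His conclusion is sound. Low dNTP readings become deceptive when a sample contains many dead, emptied cells, or when they are divided by an NTP total that has grown. Those effects matter especially with drugs that stall replication but leave ribonucleotide reductase active, since apparent depletion may then hide a surplus.

Here, virtually all the counted cells were intact, so his values already represent amounts per intact cell. NTPs never entered his calculation and cannot have distorted it. The biology agrees as well, because aerobic *E. coli* depends on a class I reductase that hydroxyurea inhibits. Falling pools despite slower consumption are what reduced production would cause.

He can finish as planned. He should divide each dNTP amount by the number of cells extracted, express the treated value relative to control, and show all four with their absolute amounts. No further normalization is needed.

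The sheet should mention that reports differ on how individual pools respond, and ask students to check which ones fall in their own extracts.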